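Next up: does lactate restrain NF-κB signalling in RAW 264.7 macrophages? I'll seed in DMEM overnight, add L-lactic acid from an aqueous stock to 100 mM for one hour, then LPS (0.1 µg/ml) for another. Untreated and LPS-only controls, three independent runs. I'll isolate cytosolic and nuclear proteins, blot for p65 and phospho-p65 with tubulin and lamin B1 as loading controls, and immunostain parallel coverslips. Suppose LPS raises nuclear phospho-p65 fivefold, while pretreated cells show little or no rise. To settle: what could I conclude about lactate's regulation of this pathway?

The first thing I'd check is what 100 mM lactic acid does to your medium. Standard DMEM contains about 44 mM bicarbonate, and some formulations have much less. Unless your stock has been neutralised, you will exhaust that buffer and leave roughly half the acid undissociated. With a pKa near 3.9, that gives a pH of roughly 4, even allowing for amino acids and serum. The incubator cannot correct this, and the phenol red should turn yellow immediately.

At that pH, undissociated lactic acid enters cells readily and collapses their internal pH. After an hour, I'd expect most to be dead or severely injured before LPS even arrives. Such cells cannot sustain receptor signalling, IKK activity or nuclear import, which is enough to explain the entire missing fivefold rise. Tubulin and lamin B1 may still be detectable, and acid-damaged cells can remain attached, so acceptable loading controls and cytoplasmic p65 staining would not show that the cells were functional.

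Neutralising the stock would still leave an osmotic problem. Sodium lactate at 100 mM adds roughly 200 mOsm/kg to a medium of about 330, enough to disturb stress and NF-κB signalling in its own right.

You could therefore conclude nothing specific about lactate's regulation of this pathway, because the likeliest explanation is acid injury. Confirm this by measuring the treated medium's pH and checking viability at two hours. Then repeat with about 5–25 mM sodium L-lactate at pH 7.4, including osmotically matched NaCl and lactate-only controls. If acidity also interests you, compare media with and without lactate at the same tolerable pH, around 6.8. Reduced IκBα degradation and nuclear p65 in viable cells, relative to those matched controls, would support the claim that lactate restrains NF-κB.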